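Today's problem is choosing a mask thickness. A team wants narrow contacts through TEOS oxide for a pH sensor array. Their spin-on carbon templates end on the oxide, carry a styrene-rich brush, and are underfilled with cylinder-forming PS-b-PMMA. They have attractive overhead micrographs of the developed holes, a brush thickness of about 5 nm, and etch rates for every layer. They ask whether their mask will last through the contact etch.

Before answering, you need to know how much polymer stands between the hole and the oxide. You might say five nanometers, and you could be low by a factor of ten.

Why? The same brush can give you carbon that prefers PS and oxide that prefers PMMA. The floor then pulls down a separate PMMA layer. Every one of those chains brings a PS block along, so the cylinder lands on a polystyrene plug. Removing it costs mask.

To see whether this is likely, anneal lamellar PS-b-PMMA, 1.25 periods thick, on both materials, with and without brush. With PS on top, islands mean PS wetting and holes mean PMMA wetting. Check your reading against bare oxide, which prefers PMMA. If the brushed carbon gives islands and the brushed oxide gives holes, expect the plug.

Now get its actual depth, including brush, from a TEM cross section. Divide by the in-hole rate of your directional oxygen etch and add overetch. Multiply that time by the mask erosion rate, then add the mask lost during the fluorocarbon etch. Their mask must exceed that total with margin. If it does, even plugged holes can transfer well.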